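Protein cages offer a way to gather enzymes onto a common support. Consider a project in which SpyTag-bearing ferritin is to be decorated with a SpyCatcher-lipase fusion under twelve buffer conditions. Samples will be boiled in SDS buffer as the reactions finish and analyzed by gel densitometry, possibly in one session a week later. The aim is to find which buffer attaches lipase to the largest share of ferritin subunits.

A quick reading of the final gel would credit every shifted band to the reaction buffer, although some conjugate could have formed after sampling. With original SpyCatcher and SpyTag-bearing norovirus-like particles, prolonged storage after boiling in SDS inflates apparent coupling. The basis for this is working laboratory experience, without published measurements behind it. Ferritin is untested, so late coupling should be treated as a possibility in this screen. Because the bond survives boiling and produces the same shift whenever it forms, the lanes themselves give no warning.

The default procedure is to assemble the gel first, heat the samples, and load them at once. This removes the storage interval regardless of the mechanism. Efficiency is then calculated as

E = C / (C + U),

where C is the signal of the conjugate and U is the signal of uncoupled tagged ferritin. Free SpyCatcher-lipase is left out of the denominator.

A laboratory that needs to accumulate samples must first check its storage conditions.

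1. Heat the ferritin and the lipase fusion in separate tubes of SDS sample buffer, and then combine them at the concentrations of an ordinary gel sample. This mixture can contain only conjugate made after heating.
2. Heat a sample of a real coupling reaction at the same time.
3. Divide each sample in two, and run one portion of each without delay.
4. Hold the remaining portions for the longest intended period at the usual storage temperature, and then run them.
5. Calculate E for all four lanes. An increase during storage shows that the delay distorts the measurement. Storage is acceptable when the control has no conjugate and the two reaction portions agree.

For a single screen of twelve buffers, this check takes more work than avoiding storage. Time the reactions to finish together, load them directly after boiling, and select the buffer with the highest E.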